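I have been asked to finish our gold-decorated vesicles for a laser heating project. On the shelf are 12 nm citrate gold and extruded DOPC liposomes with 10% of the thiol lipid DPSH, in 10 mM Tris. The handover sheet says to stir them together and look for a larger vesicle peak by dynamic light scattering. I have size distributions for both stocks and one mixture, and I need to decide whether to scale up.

A fitted vesicle peak can move up by about 15 nm with the gold still free, so that shift cannot settle this. I should actually expect free gold. DPSH's phosphate makes these membranes negative, and in dilute Tris they repel citrate particles before sulfur can touch metal.

I need positive vesicles before scaling anything. Once I have confirmed the negative zeta potential, I will remake them with DOPC, cationic DOTAP and DPSH at 65:25:10 by mass. I will add 100 µL at 3 mg/mL to 220 µL of stirring colloid, roughly 1 mM in gold atoms, and allow two hours at room temperature. That ratio is a starting point, and I will keep the highest loading that does not aggregate.

Against the separate stocks, I want a Z-average about 15–45 nm above bare vesicles, no gold or aggregate peak, and polydispersity around 0.2 or less. Zeta potential should also fall. Since DOTAP can hold gold by itself, I need a thiol-free control before calling the attachment covalent.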